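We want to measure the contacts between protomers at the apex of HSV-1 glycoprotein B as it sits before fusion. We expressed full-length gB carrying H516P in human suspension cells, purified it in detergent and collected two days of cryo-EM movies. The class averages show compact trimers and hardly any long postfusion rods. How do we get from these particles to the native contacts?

Begin with what sets the particle counts. Before collapsing into rods, gB can be closed or primed, which is open but still compact. Treating these two as roughly equilibrated gives

primed/closed = exp(−ΔG/RT), where ΔG = G(primed) − G(closed).

Proline adds a cost, P, wherever the central helix must be straight. It is straight in both postfusion and closed gB, whereas primed gB kinks near residue 511 and probably escapes most of that cost. Thus ΔG becomes ΔG − P, multiplying the ratio by exp(P/RT), or tenfold per 1.4 kcal/mol at room temperature. H516P therefore removes the rods while opening the apex you want to measure.

So set P to zero. Express wild-type residues 31–904 behind a signal peptide and tag, and extract in DDM/CHS at pH 8. Expect roughly four-fifths closed. For uniformity, raise ΔG with S392C/A527C, which links positions that separate on priming, at the price of distorting the 392 loop.

These proportions rest on limited evidence, so subclassify your compact particles in 3D. Measure contacts only in the class with straight, bundled helices and a sealed apex.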